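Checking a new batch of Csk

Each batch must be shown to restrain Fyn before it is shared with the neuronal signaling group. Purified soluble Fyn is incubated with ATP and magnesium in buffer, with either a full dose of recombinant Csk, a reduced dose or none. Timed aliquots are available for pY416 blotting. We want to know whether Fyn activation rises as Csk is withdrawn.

In neurons, Csk loss can activate kinase near the plasma membrane while unaffected internal kinase hides the change. These reactions contain purified proteins in one mixed solution, so an ordinary aliquot represents all the Fyn.

1. Stop each aliquot in hot SDS sample buffer to fix its phosphorylation state.
2. Blot unsaturated amounts for pY416 and total Fyn, so signal tracks quantity.
3. Divide pY416 by total Fyn to correct for loading.
4. Compare Csk doses at matched early times, because autophosphorylation can plateau.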